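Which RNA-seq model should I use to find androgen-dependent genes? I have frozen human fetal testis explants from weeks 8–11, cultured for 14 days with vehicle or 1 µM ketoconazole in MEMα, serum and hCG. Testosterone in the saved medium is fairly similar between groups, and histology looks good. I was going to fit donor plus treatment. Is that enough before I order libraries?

That model is reasonable, but hold the order, because your samples may contain no androgen contrast. At these ages, you would hope to lose around two thirds of the testosterone. Your hCG may have compensated for the partial enzyme block, and no statistical adjustment can recover a deficiency that never occurred.

First calculate 100 × (1 − ketoconazole/mean vehicle) for testosterone within each donor. If that is near zero, repeat the cultures with no hCG or LH in the base medium, giving 1 IU/mL hCG only to separate fragments as a stimulation control. Basal secretion is adequate, even in older tissue. Use 40 µL drops, collect everything every 48 hours, pool per fragment through day 14, and confirm suppression by LC-MS/MS before sequencing.

Labs do not all see the same thing, and support for this explanation is limited, so include ketoconazole plus hCG to test it yourself.

Also add a 1 µM flutamide arm. It blocks the receptor without needing testosterone to fall, so genes responding to both drugs are stronger candidates.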